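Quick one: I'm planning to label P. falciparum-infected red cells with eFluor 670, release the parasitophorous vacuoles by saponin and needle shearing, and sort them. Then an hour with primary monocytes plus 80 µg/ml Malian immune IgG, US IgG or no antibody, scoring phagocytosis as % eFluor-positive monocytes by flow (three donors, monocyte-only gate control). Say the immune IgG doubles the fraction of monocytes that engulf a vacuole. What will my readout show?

Let's imagine we report antibody-driven phagocytosis and turn out to be wrong, despite a clean monocyte-only gate. The step that gate cannot see is internalization: a vacuole stuck outside a monocyte is fluorescent too, and immune IgG could increase that attachment through Fc receptors.

How much would it take? Suppose true uptake rises from 10% to 20%. If another 3% of monocytes carry only surface vacuoles in each condition, we read 13% and 23%, still about 1.8-fold. To shrink that to 1.5-fold, surface-only cells would have to be as common as engulfing cells in the control. Antibody-dependent attachment would push the ratio the other way.

Assuming we incubate at 37 °C, neither distortion is likely to dominate. Vacuoles a few micrometres across are manageable targets, Fc receptor engagement triggers engulfment within minutes, and we allow an hour. Washing removes loosely attached material, while the covalent dye should remain detectable after uptake. Most positive monocytes should therefore contain a vacuole.

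We should see roughly twice the percentage of eFluor-positive monocytes with Malian IgG as with US IgG or no antibody, with those two controls close together and the baseline varying between donors. Background attachment may pull the ratio slightly below two. A cytochalasin D condition or a little imaging would measure that contribution, but the planned readout should show the effect.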